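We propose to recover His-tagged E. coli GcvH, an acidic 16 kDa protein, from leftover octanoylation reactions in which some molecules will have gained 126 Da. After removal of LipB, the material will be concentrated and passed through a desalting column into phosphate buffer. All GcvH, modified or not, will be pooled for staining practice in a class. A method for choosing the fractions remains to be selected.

Confusion with LipB would be the usual objection, but it will already have been removed. I did pause over identifying a small acidic protein in two forms, since poor SDS binding makes such proteins migrate out of keeping with their mass. Indeed, octanoylated GcvH runs visibly below apo-GcvH on 12% SDS-PAGE, for unknown reasons. That matters whenever a decision depends on which form a band represents.

No decision here does, because both forms go into one tube. A fraction is wanted whether it shows the upper band, the lower or both. Mix a little of each fraction with SDS loading buffer, run a routine 12% gel, stain with Coomassie, and pool those containing GcvH.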